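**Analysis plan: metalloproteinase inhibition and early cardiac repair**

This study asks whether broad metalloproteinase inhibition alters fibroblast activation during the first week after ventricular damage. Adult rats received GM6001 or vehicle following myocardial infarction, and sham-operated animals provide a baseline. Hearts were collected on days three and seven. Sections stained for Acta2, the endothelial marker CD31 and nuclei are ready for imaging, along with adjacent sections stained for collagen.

The conventional first choice is to count interstitial Acta2+ cells as myofibroblasts, and this will be our primary measure.

That choice would fail in adult zebrafish after ventricular resection. Their fibroblasts upregulate postnb and fn1a/b without measurably upregulating acta2, and the surplus Acta2+ cells that accompany GM6001 treatment are negative for a col1a2 fibroblast reporter. Our tissue comes from adult rats, in which injured cardiac fibroblasts do induce Acta2. The standard interpretation therefore applies, and no reporter line is needed.

An observer blinded to treatment will sample fields systematically across the infarct and border zone, and across matching regions of sham hearts. Vascular smooth muscle will confirm successful staining, and Acta2+ cells in the walls of CD31-lined vessels will be excluded. We will divide the remaining nucleated Acta2+ cells by tissue area, obtaining one value per region for each rat.

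We will compare treatments at each time point and report differences in myofibroblast density with confidence intervals. Collagen area fraction will be analysed as a separate outcome.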